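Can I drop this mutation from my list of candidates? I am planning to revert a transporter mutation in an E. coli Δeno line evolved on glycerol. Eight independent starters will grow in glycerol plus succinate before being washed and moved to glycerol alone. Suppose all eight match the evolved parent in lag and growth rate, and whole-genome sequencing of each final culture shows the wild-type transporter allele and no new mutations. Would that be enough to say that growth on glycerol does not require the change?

The deciding detail is that your genome sequences would come from the very cultures that grew in the assay. They would tell you the genotype of the cells responsible for the curves, which verifying the starting colonies cannot do.

A glycerol-containing starter can mislead in this kind of work. When serA is restored in one glycerol-evolved Δeno background, some cultures started that way stay flat, while others take off after hours or days with new mutations in serA. A required mutation then appears unnecessary. The remedy there is to raise the starters on xylose plus succinate and read the full restored gene in anything that grows.

Your supposed result has neither warning sign. Every independent culture behaves like the parent, and the sequencing covers the whole transporter gene along with the rest of the genome. With the restored allele present and nothing new beside it, suppressors are excluded, so repeating the work with another starter would add nothing.

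Keep your protocol, and on that result report the mutation as dispensable for glycerol growth in this background under your conditions.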